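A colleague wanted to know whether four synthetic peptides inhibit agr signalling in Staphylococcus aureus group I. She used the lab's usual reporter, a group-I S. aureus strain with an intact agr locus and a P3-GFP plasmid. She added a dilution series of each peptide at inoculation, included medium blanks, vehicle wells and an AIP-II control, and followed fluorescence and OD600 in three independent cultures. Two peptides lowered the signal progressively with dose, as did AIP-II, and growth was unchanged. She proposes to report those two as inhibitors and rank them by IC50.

Her reading is sound, and she can go ahead.

The direction of a peptide's effect needs extra checking when AgrC and AgrA have been moved into Bacillus subtilis. In that host, some native inhibitors activate when added alone, and basal AgrA activity can leave only about a twofold window. Her reporter, however, is group-I S. aureus itself. The receptor sits in the species she is making claims about, so nothing has to transfer between hosts. The intact locus also supplies AIP-I, which means her peptides were already competing with the natural signal.

The ordinary analysis is enough:

1. Subtract the medium blank from both fluorescence and OD600, then divide the first by the second to obtain F for each well.
2. Choose one time point after the vehicle cultures have switched on agr, and use it for every treatment.
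3. Calculate the percentage of activity remaining as 100 × F_sample/F_vehicle, using vehicle wells from the same starting culture.
4. Plot that percentage against log concentration and fit a four-parameter logistic curve for each independent culture. Check that the doses cover both plateaus before quoting an IC50.
5. Report each IC50 with its uncertainty, and rank the two peptides only if their difference is clear against the variation between cultures.
6. Show the AIP-II control and growth curves alongside the fits. They establish that the assay detects inhibition and that poor growth does not explain the lower signal.

She should describe the other two peptides as showing no inhibition over the range tested. She should also state the strain, medium and reading time, since IC50 depends on conditions, including how much AIP the cells make. Her conclusion needs no second reporter host.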